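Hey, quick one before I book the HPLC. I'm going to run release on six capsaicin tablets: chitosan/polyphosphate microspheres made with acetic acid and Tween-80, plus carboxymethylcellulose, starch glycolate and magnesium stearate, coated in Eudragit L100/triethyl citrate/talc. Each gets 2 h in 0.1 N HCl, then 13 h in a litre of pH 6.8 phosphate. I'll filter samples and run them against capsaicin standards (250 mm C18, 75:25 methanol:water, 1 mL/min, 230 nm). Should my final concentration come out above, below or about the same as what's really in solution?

A capsaicin molecule spends the first two hours mostly sheltered behind Eudragit L100, which stays insoluble in acid. At pH 6.8 the coat dissolves, the core swells and the molecule diffuses into the buffer. Its phenol, with a pKa near 10, stays neutral, and its amide hydrolyses negligibly under these conditions. It should still be capsaicin when sampled thirteen hours later.

It next meets the filter, where a fairly hydrophobic molecule can stick. Loss can be appreciable when a small volume passes through nylon, but is usually minor with a low-binding membrane, such as regenerated cellulose or hydrophilic PTFE, once the first few millilitres are discarded. Comparing one filtered sample with a centrifuged portion would confirm this.

On the column, the question is whether anything absorbing at 230 nm travels with it. Capsaicin should emerge at roughly five to seven minutes, against a solvent front near two and a half. Acetate, phosphate and the dissolved charged polymers should mostly appear near that front, while talc, magnesium stearate, starch glycolate and most chitosan stay on the filter. Triethyl citrate is somewhat retained, but should elute earlier and absorbs weakly. Residual Tween-80 is also a weak absorber and has been diluted into a litre. To inflate the result by even 5%, one of these would have to coincide with the peak and supply a twentieth of the absorbance of an aromatic analyte. That is unlikely after separation, and a placebo tablet run would reveal it.

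The measured final concentration should therefore be about the same as the true dissolved concentration, roughly within a few percent with ordinary filtration care. Any capsaicin still trapped in the microspheres would lower the percentage released without making the solution measurement wrong.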